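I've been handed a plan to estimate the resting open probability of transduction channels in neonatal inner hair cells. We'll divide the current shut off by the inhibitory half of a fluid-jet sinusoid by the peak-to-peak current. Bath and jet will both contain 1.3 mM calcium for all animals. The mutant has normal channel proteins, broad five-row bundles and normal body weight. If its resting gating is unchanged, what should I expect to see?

Calcium is the familiar worry, since it shifts resting open probability, but it will be identical in bath and jet and across genotypes.

The weaker link is that I'm normalising to a maximum that has to be reached by force. If part of a specimen is hard to drive, and driving harder damages it, that maximum comes out too small. Anything expressed as a fraction of it inherits the error.

Five-row bundles can move poorly in a jet, probably leaving some rows short of full activation. Provided that the inhibitory phase still closes the resting channels, my numerator will be right and my denominator low. I'd then see an apparently raised open probability, and might invent a change in tip-link tension to explain it. This consequence is only a suspicion, so I need to test the denominator.

Simply increasing the sinusoid won't do, because it can break the bundle apart before all its channels have opened. I'll hold it at a level that leaves the rows together, and insert an excitatory step between duplicate bursts, starting with 100 ms at a quarter of peak drive. I'll enlarge the step carefully until the later response levels off. If I keep the offset on during that burst, I must confirm that the negative half-cycle still closes the channels. A later-to-earlier ratio above one would suggest that the original denominator was incomplete, and I'll then calculate open probability from the largest reproducible current.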